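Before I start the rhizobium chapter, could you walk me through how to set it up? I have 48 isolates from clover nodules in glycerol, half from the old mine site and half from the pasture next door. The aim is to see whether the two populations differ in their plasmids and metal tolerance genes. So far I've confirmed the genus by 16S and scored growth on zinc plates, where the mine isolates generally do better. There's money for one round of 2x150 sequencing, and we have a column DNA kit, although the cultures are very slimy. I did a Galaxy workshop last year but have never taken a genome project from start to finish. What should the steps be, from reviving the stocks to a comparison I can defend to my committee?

I'd sequence all 48 and build the chapter around gene content and plasmid types, since 2x150 reads won't reliably reconstruct the large, repetitive plasmids of rhizobia. Write down your main comparisons first, and record which plant each isolate came from.

Streak onto TY agar at 28 °C for three to five days, purify through single colonies twice, and freeze the clones you sequence. Keep passaging minimal to limit plasmid loss. TY gives much less slime than mannitol media, so use it for broth too, harvesting 1 to 2 ml at an OD600 near 0.5. Wash the pellets in 1 M NaCl, then buffer, and don't overload the columns. Trial your four slimiest isolates first, with CTAB as the fallback. Aim for at least 10 ng/µl by Qubit and an A260/230 near 2.

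Ask for 60x, about 1.5 million read pairs per 7.5 Mb genome, and mix both sites within every extraction and library batch. Meanwhile, turn your zinc scores into MICs, using those same clones in triplicate on one medium.

In Galaxy, run fastp, Shovill, QUAST, CheckM and Bakta, practising on public reads while you wait. Look for over 95% completeness and under 5% contamination. Assign species with FastANI, because 16S can't separate the R. leguminosarum complex, then build a pangenome with Panaroo or Roary and a core tree with IQ-TREE. Type plasmids by their repABC genes, since PlasmidFinder covers rhizobia poorly, and search the proteins against BacMet for metal genes. Assembly can occasionally drop a plasmid that is in the reads, so confirm the absences in your main comparisons by mapping each isolate's reads to its own assembly plus the missing repABC or metal genes, and comparing coverage with a carrier's.

Compare frequencies between sites with Fisher's tests and false discovery correction, then test associations with MIC in pyseer, accounting for ancestry. Your committee will ask whether the mine simply has one successful clone, so plot site, MIC and plasmid types on the tree, and repeat the tests counting near-identical isolates once. With one site of each kind, you can show that these populations differ, while zinc as the cause remains an inference. Measuring soil metals and pH will strengthen it.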